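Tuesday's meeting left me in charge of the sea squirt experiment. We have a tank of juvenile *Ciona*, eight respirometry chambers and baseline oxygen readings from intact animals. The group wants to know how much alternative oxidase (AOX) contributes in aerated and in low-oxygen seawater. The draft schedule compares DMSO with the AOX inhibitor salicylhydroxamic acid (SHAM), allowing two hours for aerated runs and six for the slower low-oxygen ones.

My biggest change will be adding cyanide (KCN), alone and with SHAM. The draft assumes that SHAM removes AOX and leaves everything else steady. Yet either inhibitor at several millimolar can roughly double or even triple uptake in a comfortable animal, then depress it under hypoxia. DMSO minus SHAM would be uninterpretable. Support for this is limited and varies between labs, so I need to see what *Ciona* does.

I'll begin with a dose series, trying SHAM by itself and on top of KCN, and take the smallest dose giving maximal suppression of cyanide-resistant uptake. Doses for isolated mitochondria may be too low, and I may never find one that avoids stimulation.

Four treatments at two oxygen levels, with about ten juveniles each, means eighty animals. DMSO and pH must match throughout. Every treatment gets an empty-chamber blank, though tissue-dependent side reactions will escape it. The two-hour and six-hour runs must become one duration, or I won't be able to separate hypoxia from longer dosing.

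My model will contain drug, oxygen level and their interaction, plus mass and date. I'll show single-drug changes from the corresponding DMSO group with their signs intact.

The headline number will be rate(KCN) − rate(KCN + SHAM), labelled apparent AOX capacity. Whatever persists under both drugs is residual consumption. I shouldn't be alarmed if capacity exceeds the whole control rate. I must tell the group that it is only as specific as SHAM, and that AOX's normal contribution needs oxygen isotope discrimination.

I won't quote shares if either drug raises uptake or the two separate drops add to far more than 100%. Nor will I read a null SHAM effect as inactivity, since opposing effects can cancel.

If SHAM does raise uptake, I'll see whether catalase prevents it, which would point to peroxide. I'll also record siphon retraction and lipid and protein oxidation. Blaming any harm on AOX loss must wait for a second inhibitor or knockout.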